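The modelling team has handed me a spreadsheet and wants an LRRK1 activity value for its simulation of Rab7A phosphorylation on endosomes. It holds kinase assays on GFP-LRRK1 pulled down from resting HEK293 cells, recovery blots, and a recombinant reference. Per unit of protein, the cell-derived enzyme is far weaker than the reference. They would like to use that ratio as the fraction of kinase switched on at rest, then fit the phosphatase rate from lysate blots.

A quick answer could build activity lost during lysis into the model as cellular regulation, and the fitted phosphatase rate would then come out too low as well. I need to find out which detergent was used. After 1% Triton X-100, LRRK1 is recovered well but works poorly, so those reassuring recovery blots settle nothing.

If it was Triton, I will request matched dishes lysed in Triton and in 0.3% CHAPS, with the CHAPS beads never touching Triton. Digitonin at 1% would also serve, but costs more. For each pull-down and the recombinant reference, I will divide phospho-Rab7A by total Rab7A and then by LRRK1 signal, using kinase-inactive protein to set background.

I expect CHAPS to narrow the gap, but the evidence is too slight for me to borrow a correction factor. I will pass on the remeasured value, labelled as relative activity in vitro.

The lysate blots can remain in Triton. Either mild detergent would extract only half or so as much total and phosphorylated Rab7A, so I must not pool raw intensities across buffers.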